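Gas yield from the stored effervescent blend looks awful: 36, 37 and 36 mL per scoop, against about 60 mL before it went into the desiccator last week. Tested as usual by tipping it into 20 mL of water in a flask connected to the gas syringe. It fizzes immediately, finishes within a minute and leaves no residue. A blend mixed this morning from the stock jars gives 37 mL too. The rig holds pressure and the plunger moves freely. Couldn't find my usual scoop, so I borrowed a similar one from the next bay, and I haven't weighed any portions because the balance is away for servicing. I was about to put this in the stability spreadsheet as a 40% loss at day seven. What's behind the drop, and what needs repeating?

The borrowed scoop is almost certainly behind it. This morning's blend gives the same yield as the stored one, so you have no evidence of a storage loss. A scoop only 15% smaller in each dimension holds about 40% less and would look very similar. Don't enter the loss. Record the volumes as unweighed, taken with a different scoop and not comparable with day zero.

Only the gas measurements need repeating:

1. Keep the stored blend sealed in the desiccator, and hang on to the borrowed scoop.
2. Borrow time on a milligram balance and run three equal weighed portions each of stored and fresh blend. Keep water volume, temperature and swirling the same, because a good share of the carbon dioxide stays dissolved.
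3. Report mL per gram and stored yield as a percentage of fresh, under the actual test date.
4. When your scoop turns up, weigh five portions from each. A ratio near 0.6 confirms the explanation and lets you convert day zero to approximate mL per gram. Even without a balance, getting 60 mL with your own scoop would settle it.

If the scoops turn out to hold the same mass, look for something affecting both blends. Gas escaping before the bung is in comes first, since a leak test won't reveal it. Stand the powder in a small vial inside the flask, seal, then tip it over. After that, try unopened ingredients in case the stock jars have become damp.

If the old scoop never reappears, use the weighed fresh blend as a substitute baseline and note the change. Weighing portions into individual vials now will make the remaining time points easier.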